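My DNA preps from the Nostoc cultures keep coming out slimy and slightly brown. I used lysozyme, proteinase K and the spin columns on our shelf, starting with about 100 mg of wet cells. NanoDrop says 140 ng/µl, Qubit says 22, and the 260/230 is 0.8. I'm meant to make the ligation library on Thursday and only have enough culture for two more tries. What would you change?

I'd switch to a high-salt CTAB extraction. The slime is almost certainly sheath polysaccharide, which carries through columns along with pigment. Trust the Qubit reading.

1. Start with about 50 mg of cells. Disperse the clumps and wash three times in 1 M NaCl with 50 mM EDTA, including 0.1% sarkosyl in the first wash, then rinse in TE.
2. Treat with 10 mg/ml lysozyme for an hour at 37 °C, then 1% SDS and 0.2 mg/ml proteinase K for an hour at 55 °C.
3. Bring to 1.4 M NaCl, then add CTAB to 2% and PVP to 1% to help remove the colour. Heat at 65 °C for 20 minutes.
4. Extract with chloroform until the interface is clean, mixing by inversion.
5. Add 0.7 volumes of room temperature isopropanol. Spool the DNA if possible, since spinning brings down slime. Wash twice in 70% ethanol, dissolve overnight in Tris and treat with RNase A.
6. Clean up with 0.5 volumes of AMPure beads.

Aim for 1 µg, a 260/230 near 2, and NanoDrop within about 1.5 times Qubit. Start by Tuesday, and if it's still slimy, repeat the CTAB and chloroform steps on that DNA before using your last culture. Your existing preps are worth pooling and cleaning the same way as a backup.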